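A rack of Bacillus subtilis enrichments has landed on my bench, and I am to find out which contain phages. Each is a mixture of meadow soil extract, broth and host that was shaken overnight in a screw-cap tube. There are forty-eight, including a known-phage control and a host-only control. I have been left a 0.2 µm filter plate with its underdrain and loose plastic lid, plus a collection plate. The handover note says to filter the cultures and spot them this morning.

Does the loose lid matter? It would if I were growing the hosts in this plate while its membranes rested on a sample for a night or longer. In that arrangement, wells can lose liquid despite the reservoir beneath them, leaving less phage in broth and possibly none recoverable from soft agar. I would then close each well with adhesive PCR film.

These cultures, however, did their growing in screw-cap tubes. The plate will hold them for only a few minutes, and I want the liquid to leave through the membrane. The supplied lid is fine, and I'll follow the handover note.

1. I'll map the tubes to wells, keeping the known-phage control away from the rest to reduce the risk of carryover.
2. I'll pellet an aliquot of any gritty or very dense culture so that it doesn't clog the filter.
3. Leaving the underdrain attached, I'll stack the filter plate on the collection plate and load 150 µL per well, changing tips each time.
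4. I'll put on the lid, balance the centrifuge, and spin at 2,000 × g for 10 minutes. If a well fails to drain, I'll clarify that sample again and use a spare well.
5. I'll pour soft-agar lawns of the same Bacillus strain, spot 5 µL of each filtrate and its tenfold dilutions, let the spots dry, and incubate overnight at the strain's usual temperature. The remaining filtrates will go into the refrigerator, closed and labelled.
6. Tomorrow I'll read the controls first. The known phage should form plaques, and the host-only filtrate should leave the lawn intact.

I'll call a sample positive when dilution gives separate plaques, since clearing alone can come from antibacterial substances. Provided the controls behave, the others will go down as no phage detected on this strain.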